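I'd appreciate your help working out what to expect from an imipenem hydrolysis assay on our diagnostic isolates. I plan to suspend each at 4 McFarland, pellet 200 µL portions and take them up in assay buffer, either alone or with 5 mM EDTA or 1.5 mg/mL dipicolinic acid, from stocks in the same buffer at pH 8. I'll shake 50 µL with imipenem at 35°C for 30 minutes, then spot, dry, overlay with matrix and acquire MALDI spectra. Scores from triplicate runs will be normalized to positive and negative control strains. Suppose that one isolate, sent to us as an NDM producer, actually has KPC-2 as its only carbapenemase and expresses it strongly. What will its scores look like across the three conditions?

The chelators work by depriving metallo-β-lactamases such as NDM of zinc. KPC-2 uses an active-site serine and needs no metal, so neither 5 mM EDTA nor your roughly 9 mM dipicolinic acid has anything to remove from it.

It is worth checking whether 30 minutes is enough. At roughly a billion cells per mL, each pellet holds about 200 million cells. Assuming ten thousand enzyme molecules per cell, your reaction gets roughly 1 to 3 pmol, depending on resuspension volume. At around 20 turnovers per second, that could hydrolyse roughly 35 to 100 nmol, against 25 to 50 nmol if your imipenem is 0.5 to 1 mM. Entry through porins may slow this, but a strong producer should convert much or all of the drug. EDTA would, if anything, improve access by loosening the outer membrane.

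The additives could also interfere chemically. That much dipicolinic acid could acidify a weak buffer, but your stocks are already at pH 8. Spontaneous imipenem breakdown should be small over half an hour and is shared by the negative control. Chelator salts can weaken MALDI signals, but to mimic inhibition they would have to make hydrolysed drug look intact. Severe suppression would instead give you visibly poor spectra, including in controls run with the same additive.

You should therefore see high, hydrolysis-positive scores in all three conditions, close to the uninhibited positive control, with no meaningful drop in either chelator. A true NDM producer would score high in buffer and fall towards the negative control with both. Your isolate will read as a non-metallo carbapenemase producer, contradicting its label, and PCR or a lateral-flow test would identify the enzyme as KPC.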